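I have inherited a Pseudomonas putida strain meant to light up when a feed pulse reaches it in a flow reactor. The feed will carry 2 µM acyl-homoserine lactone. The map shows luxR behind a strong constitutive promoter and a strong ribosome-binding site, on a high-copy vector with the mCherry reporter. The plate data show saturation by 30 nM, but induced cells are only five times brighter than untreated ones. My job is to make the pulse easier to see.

My instinct is to boost expression, but LuxR may already be so abundant that it activates without ligand and drags down induced output. I will cut its translation about a hundredfold, build a still weaker version, and leave mCherry translation alone. That could darken untreated cells while brightening induced ones. The half-maximal dose will probably rise, which I can afford up to roughly 100 nM. I am extrapolating from BjaR in E. coli, so I will compare full dose responses in this host and keep the best measurable contrast at 2 µM.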